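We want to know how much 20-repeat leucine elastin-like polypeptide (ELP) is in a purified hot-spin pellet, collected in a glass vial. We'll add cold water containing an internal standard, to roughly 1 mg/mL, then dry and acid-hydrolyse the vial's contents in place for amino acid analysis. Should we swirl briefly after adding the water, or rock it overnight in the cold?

This resembles a risky resuspension, but an undercount requires some of the target to be left out, as when inpatient records omit heart attack patients who die before admission. Short, hydrophobic ELPs can remain aggregated well below their assembly temperature even when longer ones dissolve, and a subsequent cold spin then removes product. Labs' experience is mixed, so that is something to check in protocols that keep only a supernatant.

Yours has no such separation. Everything stays in one vial, and hot acid breaks down clumped and dissolved chains alike, so overnight rocking would gain you nothing. Add the standard, swirl briefly, dry the contents and hydrolyse as usual. Then calculate the amount of ELP from the amino acids measured against your internal standard.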